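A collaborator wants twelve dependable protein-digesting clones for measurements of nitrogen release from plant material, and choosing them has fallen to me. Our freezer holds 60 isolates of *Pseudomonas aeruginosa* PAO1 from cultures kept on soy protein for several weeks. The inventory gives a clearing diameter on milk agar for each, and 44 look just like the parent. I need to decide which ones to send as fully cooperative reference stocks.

Picking the twelve widest zones is tempting, but it would select mainly for LasB. An rpoS mutant makes a perfectly good zone while depending on other cells for the aminopeptidase PaAP. Such mutants can rise to around 25% in casein cultures. If soy favors them too, I could ship a clone that barely grows on protein once it is alone.

My main filter will be growth with N-acetyl-L-glutamate (NAG) as the only nitrogen supply, which rpoS null mutants lack. I'll put fresh colonies of all 60 on ammonium-free M9 agar containing 0.5% NAG and 0.5% sodium pyruvate for 24 hours. In parallel, I'll repeat clearing on quarter-strength LB with 4% skim milk for 18 hours, and test LasR on M9 with 0.1% adenosine as the only carbon for 48 hours. Everything goes at 37°C with parent, lasR and rpoS controls.

Only clear passes on all three make the shortlist. A zone with weak or absent NAG growth suggests an RpoS defect, however wide it is.

Shortlisted clones still have to earn their place, since partial mutants can slip through on plates. I'll start each in liquid NAG at OD600 0.05 and look for a parent-like density, near 1.3, after 18 hours. Nulls should remain below 0.1, and I'll reject anything far short of the parent.

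The NAG test has little validation, no explained mechanism and no assurance for soy cultures. I'll therefore measure 24-hour growth of each candidate alone on soy protein and casein, using m = ln(final CFU/initial CFU)/time.

Finally, I'll sequence rpoS, lasR and psdR, and run marked finalists and a few rejects against a cooperator at 1:99 for 24 hours. The partner must share their psdR background, or better peptide uptake could confuse the comparison. Weak growth alone with m(clone)/m(partner) above 1 identifies a cheater. I'll send only clones that pass the screens and thrive unaided.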